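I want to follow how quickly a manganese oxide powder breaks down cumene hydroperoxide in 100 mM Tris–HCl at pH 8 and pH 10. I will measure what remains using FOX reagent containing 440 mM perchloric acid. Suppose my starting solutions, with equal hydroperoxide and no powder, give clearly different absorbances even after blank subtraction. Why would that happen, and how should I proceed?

You should expect it. In that buffer and reagent, the same amount of cumene hydroperoxide gives around twice the signal at pH 10 as at pH 8, even though the acid is in large excess. A pH 8 curve would therefore overstate what remains at pH 10.

The cause is unsettled. Chloride from adjusting Tris with HCl might bind iron and weaken the color, but that idea is untested, and small differences in final acidity could also be responsible.

You can proceed without knowing which. Make fresh, equal dilutions in both buffers in triplicate, well above the blank and within the linear range. Assay them with one reagent batch and subtract each buffer's own blank. A gap beyond acceptable error shows that the responses differ, although it says nothing about why.

The remedy I would try first is one standard series per pH, made from the very buffer batches used for your reactions and at the same strength. Fit only the straight portions, and convert each time point with the curve for its own pH.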